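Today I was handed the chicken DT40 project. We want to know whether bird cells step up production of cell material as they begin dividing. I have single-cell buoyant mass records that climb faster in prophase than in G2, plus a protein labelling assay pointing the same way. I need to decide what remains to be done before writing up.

Animal cells swell in early mitosis, and the accompanying solutes, possibly ions, can register as mass. That could explain my steeper slope even with protein synthesis rising. I'll reweigh cells with vehicle or EIPA, starting at 10 µM, and verify that it suppresses swelling while sparing G2 growth. I must also measure translation under both conditions. If the excess gain vanishes and translation holds, I'll call the excess swelling-associated. If translation drops, I can't separate them. Evidence for this control is narrow, so I can't assume it works in chicken cells.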